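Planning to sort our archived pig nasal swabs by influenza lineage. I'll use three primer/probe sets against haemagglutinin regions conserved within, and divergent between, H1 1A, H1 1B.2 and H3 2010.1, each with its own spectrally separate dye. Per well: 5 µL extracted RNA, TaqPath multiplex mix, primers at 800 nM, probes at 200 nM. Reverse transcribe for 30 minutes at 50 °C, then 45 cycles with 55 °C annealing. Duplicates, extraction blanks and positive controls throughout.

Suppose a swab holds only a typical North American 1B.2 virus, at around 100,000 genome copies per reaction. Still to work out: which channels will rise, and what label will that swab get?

What actually makes a channel rise is polymerase cleaving a probe bound within an accumulating amplicon. For a wrong channel to light up, I therefore need both amplification and stable binding of the wrong probe to that product.

Could 800 nM primers, 55 °C annealing and 45 cycles allow that? Those conditions tolerate a mismatch or two, and 1A is the nearest candidate. But 1A and 1B haemagglutinins differ at roughly a fifth to a quarter of their nucleotides, and these sites were chosen for divergence, so I expect several mismatches per oligo. H3 is further away still. Even occasional mispriming would leave the probe site mismatched, and primer dimers give essentially no hydrolysis-probe signal. A typical 1B.2 virus at 100,000 copies, an ordinary load, is unlikely to overcome those barriers.

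I also wonder about optical spillover from a strong true signal. It would look like a faint copy of the real curve in a neighbouring channel, but with separate dyes and normal calibration it should stay below threshold. If there were no 1B.2 RNA, pig RNA and nasal flora would offer no matching primer and probe sites, and all three traces should stay flat, like the extraction blanks. Conversely, hiding this much target would take severe degradation or inhibition, since even a hundredfold loss costs only about seven cycles.

So I expect only the 1B.2 channel to rise, in both duplicates, at a Ct of roughly 20 to 25. The 1A and H3 2010.1 channels should remain at baseline, and with the controls behaving, the swab will be labelled H1 1B.2.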